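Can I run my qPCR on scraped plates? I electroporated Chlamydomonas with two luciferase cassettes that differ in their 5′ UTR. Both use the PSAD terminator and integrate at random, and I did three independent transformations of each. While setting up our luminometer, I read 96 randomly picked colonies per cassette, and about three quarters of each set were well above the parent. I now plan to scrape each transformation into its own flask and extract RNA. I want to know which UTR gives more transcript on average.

Resistant Chlamydomonas colonies often fail to express the transgene, with the expressing share running from under 5% to about 80%. When it falls to roughly a third or less, pooled transcript may sit so near background that RT-qPCR misses differences luciferase still detects. You would then screen equal numbers of clones and extract from the best few per cassette.

Your random sample already shows that most colonies express with both cassettes, so go ahead and scrape. Unselected pools also suit your question, which concerns the average.

Grow the six flasks alike, harvest at matched density, and prepare DNase-treated RNA. For each pool, subtract the reference gene's Cq from the transgene's Cq to get ΔCq. Subtract the control cassette's mean ΔCq to get ΔΔCq, and report 2^(−ΔΔCq), with each transformation counting as one replicate. Give the expressing fractions alongside.

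Evidence on when pooling fails is thin, and experience differs between labs. Confirm as usual that your samples amplify well ahead of the parental and no-reverse-transcriptase controls, and see whether mRNA follows luminescence in the same flasks.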